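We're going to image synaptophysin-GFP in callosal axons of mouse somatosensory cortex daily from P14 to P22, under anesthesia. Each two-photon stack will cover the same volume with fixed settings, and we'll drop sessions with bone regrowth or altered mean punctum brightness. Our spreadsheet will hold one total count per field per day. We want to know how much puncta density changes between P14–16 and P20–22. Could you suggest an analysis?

Go ahead with your counts. At these ages, some puncta move, split or merge within minutes, which can inflate turnover when individuals are matched by position across days. You are using only field totals, so a punctum that shifts within the volume still counts once.

Calculate D = count/volume for each session. Average P14–16 to get D₁ and P20–22 to get D₂, then calculate 100 × (D₂ − D₁)/D₁. Plot each field's trajectory before pooling, and report the result as the net percentage change in puncta density.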